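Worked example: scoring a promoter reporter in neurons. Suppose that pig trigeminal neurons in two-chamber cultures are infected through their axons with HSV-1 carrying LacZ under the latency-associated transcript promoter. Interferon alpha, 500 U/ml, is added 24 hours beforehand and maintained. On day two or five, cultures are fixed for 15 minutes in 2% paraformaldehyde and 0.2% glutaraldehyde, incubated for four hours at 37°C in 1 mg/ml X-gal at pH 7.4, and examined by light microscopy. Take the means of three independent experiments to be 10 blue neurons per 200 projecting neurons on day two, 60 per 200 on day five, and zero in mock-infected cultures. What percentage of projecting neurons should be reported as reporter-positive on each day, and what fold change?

A blue neuron requires virus to enter an axon, its genome to reach the nucleus, LacZ to be expressed, and enough enzyme to survive fixation and cleave X-gal. The product precipitates locally, so it marks the cell that made it. Brief fixation and four hours of staining are suitable, and any loss of weakly expressing cells occurs under the same conditions on both days. Uninfected projecting neurons remain in the denominator, as they should for the quantity requested.

One alternative source of colour is the neurons' own lysosomal beta-galactosidase. To explain the rise, it would have to stain about 50 additional neurons per 200. That enzyme works best at acidic pH, staining is at pH 7.4, and the mocks show no blue cells. Infection would have to induce an exceptional amount of it, which is unlikely.

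Another possibility is that any promoter would give the same rise as stable enzyme accumulates. Accumulation may contribute, although lytic promoters would generally be repressed under sustained interferon. Establishing promoter specificity would take a comparison reporter, but the answer would not alter how many neurons are reporter-positive.

The values to report are therefore 10/200, or 5% of projecting neurons, on day two and 60/200, or 30%, on day five, with 0% in mocks. This is a sixfold increase, or 25 percentage points, in the proportion of neurons with detectable reporter. It describes the frequency of positive cells and does not measure promoter strength per cell.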